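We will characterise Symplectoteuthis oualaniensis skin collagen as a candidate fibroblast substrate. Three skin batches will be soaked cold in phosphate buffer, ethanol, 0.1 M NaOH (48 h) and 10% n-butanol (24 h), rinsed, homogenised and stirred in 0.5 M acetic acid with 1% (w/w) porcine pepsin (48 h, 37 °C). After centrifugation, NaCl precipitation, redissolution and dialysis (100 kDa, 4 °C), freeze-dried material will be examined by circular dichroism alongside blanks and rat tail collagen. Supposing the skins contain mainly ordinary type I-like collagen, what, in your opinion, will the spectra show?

The spectrum depends on whether the triple helix survives extraction. Pepsin is a possible source of damage, but it normally trims only the non-helical telopeptides and leaves folded collagen largely intact. That protection lasts only while the helix stays folded, so the important comparison is between the digestion temperature and the melting temperature.

Squid collagen generally contains less proline and hydroxyproline than mammalian collagen. As a rough estimate, it melts at 25–33 °C once dissolved in dilute acid. A warm-water species may lie towards the upper end, and cross-linked fibrils are more stable, but acid swelling removes much of that advantage. Surviving 48 hours would require a melting point comfortably above 37 °C, and even mammalian collagen is marginal under these conditions. The chains should therefore unfold, and pepsin, which is highly active at this temperature, will cut them into peptides. Cooling cannot reverse that cleavage.

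Purification could enrich a resistant helical fraction, but little is likely to remain. Most peptides will stay soluble during salt precipitation or pass through the 100 kDa membrane, leaving a small yield of larger fragments, aggregates and other proteins.

If enough material is recovered, all three batches will most likely resemble degraded gelatin, with the positive band near 221 nm absent or very weak and a shallower negative band around 198–202 nm. Heating should reveal little or no cooperative transition. Rat tail collagen should show the normal positive band and a deep minimum near 197 nm, with a positive-to-negative amplitude ratio of roughly 0.1. The difference would reflect extraction damage and say little about the collagen in the skin. To obtain a native fibroblast substrate, the digestion should be run at about 4 °C, with intact α chains confirmed by SDS-PAGE. A melting curve is also needed, since even intact squid collagen may require cross-linking for culture at 37 °C.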